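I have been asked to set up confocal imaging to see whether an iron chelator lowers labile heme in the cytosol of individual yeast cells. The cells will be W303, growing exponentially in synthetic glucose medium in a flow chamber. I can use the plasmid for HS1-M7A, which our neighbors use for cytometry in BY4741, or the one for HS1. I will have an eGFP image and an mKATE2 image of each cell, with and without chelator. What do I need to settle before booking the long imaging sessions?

A sensor's ratio can report a fall in heme only if the sensor has heme to lose, and its starting load depends on Hap1. That holds on a microscope as much as on a cytometer. My neighbors can count on M7A being about 20-60% occupied because BY4741 has a defective HAP1 allele. W303 has functional Hap1, and with that M7A is often below 10%, though it sometimes reaches 40%. If I simply borrow their choice, real depletion could give me a flat trace.

For W303 I expect M7A below 5% and HS1 near 70%, but those figures rest on little evidence, so I need my own.

First I will confirm the HAP1 genotype of our stock and transform it with each sensor separately. For each, I will prepare an empty reference by growing cells for 14-16 hours in 500 μM succinylacetone. The full reference will be cells incubated for 30 minutes at 30 °C with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, then washed. Untreated HS1 cannot stand in for that, since it need not be saturated here.

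I will image references and untreated cells at identical settings, subtract background, and take R as eGFP/mKATE2. Occupancy is (R − R_empty)/(R_full − R_empty). Baselines vary, so I will repeat this on another day.

If M7A is clear of both limits by more than replicate noise, I keep it. If both sensors look empty, I check the calibration and measure total heme separately. If M7A is at its floor while HS1 is well loaded, that is normal for such a strain, and I try HS1 first. Its advantage would only be inferred from its baseline, so I will image cells partly depleted with lower succinylacetone doses. If HS1 occupancy falls in those cells, I will book the chelator sessions with HS1.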